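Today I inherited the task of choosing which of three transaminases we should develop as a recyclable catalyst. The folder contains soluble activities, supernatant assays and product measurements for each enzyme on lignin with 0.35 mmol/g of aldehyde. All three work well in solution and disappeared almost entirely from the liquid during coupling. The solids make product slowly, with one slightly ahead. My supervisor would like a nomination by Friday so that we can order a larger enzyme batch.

Numbers like these arise from two separate events: a protein sticks, and then some of its activity survives. Lignin can accomplish the first without any aldehydes, through hydrophobic adsorption. At low functionalization, plenty of backbone remains accessible, and touching it probably costs more activity than multipoint attachment does. My apparent winner may simply be the enzyme that best tolerates a poor surface. I need a better surface before I nominate anything.

I will start by putting all three on lignin with around 1.5 mmol/g of aldehyde, repeating the old grade alongside. Every tube gets 5 mg of protein per gram and the same incubation. Support for going denser is slim and may not carry over to transaminases, so these pairs are my check.

For each enzyme, I will also include carrier that I have already reduced with sodium borohydride. If protein still vanishes from solution, I will know that it binds without covalent help.

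Next I will wash the solids and measure units per gram, which will be my ranking criterion. I will log yield as offered minus supernatant activity, all divided by offered activity. I will log recovery as the ratio of bound to free specific activity.

Wherever I see high yield, weak recovery and a sticky reduced control, I will try a coating. The aldehyde carrier goes into 10 mg/mL polyethyleneimine at pH 10 overnight, gets reduced with borohydride and washed, and then receives enzyme for an hour in 10 mM phosphate at pH 8.

Because that attachment is reversible, I will extract a spare portion with 3 M sodium chloride followed by ethanol and run a gel. Anything that needs ethanol to come off still has hydrophobic contacts.

Last, I will recycle the leading preparations and nominate the enzyme and surface together. I should warn my supervisor that keeping a tenth of the activity would be respectable, and that a candidate which stays nearly inactive may need a different carrier.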